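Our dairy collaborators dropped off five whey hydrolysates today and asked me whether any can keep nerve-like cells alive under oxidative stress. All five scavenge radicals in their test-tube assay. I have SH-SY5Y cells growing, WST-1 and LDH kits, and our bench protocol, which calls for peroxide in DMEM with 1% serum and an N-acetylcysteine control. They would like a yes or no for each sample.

What would a "no" be worth under our protocol? Protection can go unseen in that DMEM mixture yet show up in Neurobasal, even with no preincubation. N-acetylcysteine would look fine either way, so I could send back five convincing negatives and be wrong. Running a second medium matters more than anything else here.

I'll start with six days of 10 µM retinoic acid. Then, with one day to go, half the wells get phenol red-free Neurobasal-A, 0.4% antioxidant-free B27 and antibiotics, without serum. The rest get our high-glucose DMEM with 1% serum. If I run short of cells, Neurobasal takes priority.

I can't borrow our usual peroxide dose, which might cost twice as much viability in Neurobasal. I need two titrations and a pair of doses giving equal damage, or extra room for recovery could pass for a medium effect. Hydrolysate toxicity also needs checking in both media, on differentiated cells, since tolerance in my undifferentiated stocks may differ.

Samples and peroxide will go on together for 24 hours. I'll keep the dilutions close so I don't step over a narrow active range. Beside 1 mM N-acetylcysteine I want 5 µM carnosic acid, whose protection does depend on medium. If that fails in Neurobasal too, I'll look at the stock and the injury level before believing any negatives.

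I'll use both kits, with cell-free wells in case the hydrolysates react with the reagents. For each medium, protection is 100 × (hydrolysate with peroxide − peroxide alone) / (vehicle − peroxide alone). I need confidence intervals and a sample-by-medium interaction test, because one significant result beside one nonsignificant result doesn't establish a difference.

I shouldn't promise hits. The precedent is a single small molecule, the mechanism is unexplained, and peptides may behave differently. My own paired wells will have to settle that. Each answer I send will specify SH-SY5Y cells, peroxide, the medium and the injury level, with no suggestion of dietary benefit.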